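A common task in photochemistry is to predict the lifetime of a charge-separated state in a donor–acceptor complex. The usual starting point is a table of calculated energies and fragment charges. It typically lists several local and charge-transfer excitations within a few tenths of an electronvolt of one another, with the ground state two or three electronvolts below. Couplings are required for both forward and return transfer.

The telling detail is that the charge-transfer states lie among local excitations. Mixing with these neighbours can corrupt their transition charges to the ground state. Distance from the ground state offers no protection, because the two-state expression multiplies the transition charge by the energy gap.

Recombination couplings may consequently be overstated 30- to 100-fold, and rates by the square of that factor. High charge-transfer purity is no guarantee against this. Forward couplings generally rise or fall by no more than about threefold.

The remedy is multistate fragment charge difference. Assemble the donor-minus-acceptor charge matrix for the ground state and every low-lying excitation, bright states included. Diagonalize it, and group the eigenvectors as neutral (eigenvalues near 0) or charge transfer (near ±2). Express the Hamiltonian in this basis and rediagonalize each block. Take the couplings from the elements joining the blocks, and enlarge the state set until they stop changing.

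Published experience is mixed, so these magnitudes cannot serve as correction factors. Compare both treatments for each new complex, and check against measured kinetics.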